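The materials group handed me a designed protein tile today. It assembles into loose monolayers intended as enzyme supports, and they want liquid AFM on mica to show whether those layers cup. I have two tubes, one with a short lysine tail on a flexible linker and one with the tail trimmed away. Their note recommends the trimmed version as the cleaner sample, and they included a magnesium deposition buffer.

The tailed version is the one I want. Its positive lysines should grip the negative mica while the linker lets the layer cup. The trimmed tile may bind only with magnesium and a large dose, and then a flat image could simply reflect adhesion. I will load sparingly, around 50–100 ng, leave out divalent salts and measure across lone patches. A histidine tail would call for pH 6.5, but lysines are already charged at neutrality. This idea comes from microcompartment proteins alone, so I will request another linker length and see whether the shape holds.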